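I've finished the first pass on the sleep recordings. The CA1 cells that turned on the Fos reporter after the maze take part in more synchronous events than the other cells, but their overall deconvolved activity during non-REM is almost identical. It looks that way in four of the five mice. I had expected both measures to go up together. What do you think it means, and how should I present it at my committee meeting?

Both measures may actually have gone up. In slices, Fos-induced CA1 pyramidal cells tend to give smaller calcium transients per spike despite similar decays, so deconvolution probably undercounts their firing. If that holds during sleep with your reporter and indicator, equal signals suggest more spikes or a different firing pattern.

The two measures also need not rise together, because synchronous events occupy so little of non-REM that extra participation barely moves the average. Higher participation fits preferential reactivation, although without pre-maze sleep you cannot tell whether these cells were already more coordinated.

Before the meeting, circularly shift each cell's trace within non-REM about 1,000 times and express participation relative to that chance level. Leave the scored cell out when defining events, so that it cannot help create them. Then repeat the comparison with cells matched for signal-to-noise and with stricter neuropil subtraction, since contamination peaks during population bursts. If the effect survives, timing differs, though rate may too. Also compare transient rate, amplitude, duration and integral separately.

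I would show an example raster, followed by paired plots of deconvolved activity and participation, with one line per mouse. Include the fifth mouse, noting its sleep time and cell count. Emphasise effect sizes, since a two-sided Wilcoxon test on five pairs cannot reach 0.05.

You could say, "In four of five mice, Fos-positive cells joined more synchronous events. Deconvolved activity was similar, but they may give less signal per spike, so their true firing could be higher." Save the word replay for evidence of maze content, and propose pre-maze sleep with ripple recordings, plus imaging known spike counts in patched cells of both groups, as next steps.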